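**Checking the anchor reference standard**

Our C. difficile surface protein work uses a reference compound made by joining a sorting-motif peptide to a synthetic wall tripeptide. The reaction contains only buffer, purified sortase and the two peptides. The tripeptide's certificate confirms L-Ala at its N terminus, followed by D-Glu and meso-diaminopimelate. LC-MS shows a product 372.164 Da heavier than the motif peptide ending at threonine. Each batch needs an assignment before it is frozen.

1. Check where the stem came from. Anchors released from intact cells by CD27L can lack L-Ala, and a stem running from D-Glu to D-Ala also adds 372.164 Da. Such samples need fragment ions to establish their order.
2. Confirm the reaction's ingredients. This stem has a certified order and meets neither a lysin nor cellular hydrolases, so nothing is present to trim it.
3. Record the product as the expected tripeptide adduct, with L-Ala first. The usual mass check is sufficient because the starting material already fixes the order.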